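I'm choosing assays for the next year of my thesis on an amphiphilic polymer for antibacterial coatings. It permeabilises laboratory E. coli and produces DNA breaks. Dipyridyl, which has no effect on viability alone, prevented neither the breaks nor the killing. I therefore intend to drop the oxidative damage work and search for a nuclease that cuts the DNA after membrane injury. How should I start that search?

Adding an iron chelator does not guarantee fewer radicals in membrane-stressed cells. Dipyridyl can leave healthy cells viable yet drive radical signal, DNA breaks and lethality higher during co-treatment. Your breaks could still be oxidative, so begin by testing the premise of the search.

Give at least three independent cultures solvent or polymer, combined with 0, 250 or 500 µM dipyridyl. Record colony counts and hydroxyphenyl fluorescein fluorescence by cytometry, including dye-free samples. Express killing at each chelator level as log10(solvent count / polymer count). Reports differ between compounds, and only this check will tell you whether chelation works with yours. Unless fluorescence falls, the failed rescue excludes nothing.

Then omit the chelator and compare fluorescence, survival and breaks with and without oxygen. Use anaerobically grown inocula and purged medium, with an obligate aerobe as a no-growth control.

Breaks that remain without oxygen justify looking for a nonoxidative cause, including a nuclease. If they mostly vanish, keep the oxidative work. If they fall only partly, keep both lines open.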